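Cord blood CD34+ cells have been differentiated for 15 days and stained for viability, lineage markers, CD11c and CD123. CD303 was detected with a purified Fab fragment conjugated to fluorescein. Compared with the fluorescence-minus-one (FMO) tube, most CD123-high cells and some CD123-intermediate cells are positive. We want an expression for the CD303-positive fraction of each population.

A cell's fluorescence arises as a sum of contributions:

Measured signal = B + S + F + D.

Here B is autofluorescence and spillover, S is binding to CD303, F is capture of the reagent by Fc receptors, and D is binding through the dye. The FMO lacks the reagent and measures only B, so the excess over it is S + F + D.

With whole antibodies, F can dominate on CD123-intermediate cells in these cultures, probably because of CD64. Cyanine tandems can contribute D as well. Isolating S then calls for human IgG plus a commercial Fc blocker, with IgG plus a monocyte blocker also tested for tandems.

This reagent, however, is a Fab, which has no Fc region, so F is zero. Fluorescein is not a cyanine tandem, so D can be neglected. The excess reduces to S, and ordinary FMO gating applies.

Within live, lineage-negative, CD11c-negative cells, set each CD123 population's threshold from its FMO and calculate:

Positive fraction = events above threshold / all events in that population.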